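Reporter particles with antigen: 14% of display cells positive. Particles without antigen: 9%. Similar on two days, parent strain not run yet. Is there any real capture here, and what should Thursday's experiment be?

Possibly, but you have not shown it yet. A five-point gap on two days is encouraging, but one particle prep being slightly stickier or brighter would give the same result. Antigen-free particles can also be the stickier ones, so subtracting their 9% could understate capture.

On Thursday, run display and parent cells against both particle preps in triplicate, with a no-particle tube for each strain. An irrelevant-binder strain is even better than the parent if you have one. Match particle inputs, and try your current dose plus threefold and tenfold dilutions, since background often falls faster than specific binding. Start with about a million cells per tube in PBS with 1% BSA, incubate for an hour, and wash two or three times.

If these are enveloped particles on lactobacilli, also run all four combinations at one dose with 50 mM methyl-α-D-mannopyranoside, unless your binder recognises mannose. Producer-cell glycoproteins probably stick to bacterial lectins, which BSA does not block. Strains may differ, so keep the sugar only if background falls and capture holds.

Add display cells preblocked with soluble antigen, around 1 µM if available, and stain an aliquot for the display tag. If only a fifth of the cells display, a small gap could hide good capture. Keep gates fixed, exclude clumps, and record median fluorescence as well as percent positive.

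Capture is real if antigen-bearing particles label display cells clearly more than the parent and soluble antigen removes that difference. The same 14% and 9% on the parent would point to a prep difference. If it stays marginal, test labelled soluble antigen to check the binder works before optimising the particles further.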